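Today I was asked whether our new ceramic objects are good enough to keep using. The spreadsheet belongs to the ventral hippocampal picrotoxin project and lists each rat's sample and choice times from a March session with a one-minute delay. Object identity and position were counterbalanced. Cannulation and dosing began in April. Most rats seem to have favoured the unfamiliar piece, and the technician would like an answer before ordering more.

I should run the ordinary analysis: drop rats exploring under 5 seconds in either phase, calculate (novel − familiar)/(novel + familiar), and test it against zero. Clear preference, whichever piece is new, means we can order.

Trouble arises when testing follows ventral picrotoxin, since even 100–150 ng per side can bring seizure signs and reduced sampling that could mimic forgetting. Evidence across laboratories is mixed, so dosed sessions deserve their own video check. These scores predate all dosing, however, and I can take them at face value.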